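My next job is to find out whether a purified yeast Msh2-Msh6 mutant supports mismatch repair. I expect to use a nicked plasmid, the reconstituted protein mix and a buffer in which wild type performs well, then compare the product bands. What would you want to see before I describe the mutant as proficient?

Test it against wild type at 100 and 140 mM KCl, measuring both repair and direct nicking at each. Count the salt in your protein stocks, and match the totals. One buffer can mislead you: Msh2-Msh6-S1036P repairs normally at 100 mM but is defective in repair and Mlh1-Pms1 activation at 140 mM, where wild type still works. So far, that mutant stands alone. If only your mutant drops, call it salt-sensitive. If it matches throughout, call it proficient at those stated concentrations.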